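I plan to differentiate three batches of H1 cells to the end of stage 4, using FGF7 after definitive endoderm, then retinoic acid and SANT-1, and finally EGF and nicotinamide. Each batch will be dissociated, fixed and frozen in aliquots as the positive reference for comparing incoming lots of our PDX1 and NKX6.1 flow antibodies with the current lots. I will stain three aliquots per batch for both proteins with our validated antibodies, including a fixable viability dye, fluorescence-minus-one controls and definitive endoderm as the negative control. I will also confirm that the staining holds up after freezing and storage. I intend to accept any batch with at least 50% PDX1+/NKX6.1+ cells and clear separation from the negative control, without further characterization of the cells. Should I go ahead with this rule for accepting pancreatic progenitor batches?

These cells have one job, which is to show whether a new antibody lot stains the same material as well as the current lot does. That needs plenty of stable antigen and a recognizable negative, so any worry about the acceptance rule has to threaten one of those.

Retinoic acid, SANT-1, EGF and nicotinamide won't give me a pure population. I expect some PDX1-only cells and other foregut derivatives, and some double positives may already be turning endocrine, since beta-like cells carry both proteins too. That would matter if I were claiming developmental potential. But an antibody binds NKX6.1 in an early endocrine cell as it does in a progenitor, and both lots will see the same mixture. The negative and dim cells may even help, because they make raised background or lost sensitivity easier to notice.

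Could the 50% itself be an artifact? Dissociation leaves dead cells that take up antibody nonspecifically, but the viability dye removes them from the analysis. The dye and the two fluorophores can spread into each other's channels, which the fluorescence-minus-one controls account for. Those controls say little about antibody sticking to fixed cells, but definitive endoderm does, since it comes from the same line and should lack both proteins. There is also no real circularity in using antibodies to qualify an antibody reference, because the ones doing the qualifying are already validated.

Fixation preserves the cells but can also mask nuclear epitopes, and freezing could weaken the signal further. If that were serious, I would fail to get clear separation or would see it in the storage check I have already planned. Three aliquots per batch should expose any gross unevenness. Differences between batches don't trouble me either, since old and new lots are compared on the same batch, whether it is 55% or 80% double positive.

I can't see a result from extra markers, transcript measurements or further differentiation that would make me reject a batch that stains cleanly and stores well. I am confident the rule fits this purpose, and I will go ahead with it as written.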